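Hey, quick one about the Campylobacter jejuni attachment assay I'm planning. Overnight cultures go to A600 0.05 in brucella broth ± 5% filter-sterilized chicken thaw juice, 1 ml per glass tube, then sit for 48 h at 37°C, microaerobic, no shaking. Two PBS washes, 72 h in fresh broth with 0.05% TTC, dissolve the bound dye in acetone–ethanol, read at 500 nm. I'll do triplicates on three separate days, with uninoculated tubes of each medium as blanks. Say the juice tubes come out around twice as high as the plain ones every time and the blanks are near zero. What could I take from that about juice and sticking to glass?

The main alternative I'd weigh is that juice simply feeds the cells, so that a bigger population leaves more on the glass. To explain your result alone, it would need to roughly double the population. Brucella broth already contains over 20 g/l of peptones and yeast extract, while 5% juice adds perhaps a few grams per litre, mostly intact protein. Static cultures are also likely to be limited partly by oxygen supply. A small growth benefit is plausible, but a doubling is unlikely. You also wash away the juice and unattached cells, then develop both sets in the same fresh broth. Viable counts from parallel tubes at 48 hours would be an easy way to put a number on any growth difference.

Colour from the juice itself, or from carcass bacteria, is the other possibility. Filtration deals with the bacteria, and near-zero juice blanks carried through the same steps show that neither is contributing appreciably.

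You could reasonably conclude that 5% chicken juice increases the amount of viable C. jejuni that stays attached to glass under these conditions. I'd report it as about twice the TTC signal from attached cells, since 72 hours of outgrowth means it needn't equal exactly twice the cell number. The assay combines initial sticking with subsequent biofilm development. If you later want the mechanism, precoat tubes with juice, rinse them and inoculate in plain broth to see whether a surface film is enough.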